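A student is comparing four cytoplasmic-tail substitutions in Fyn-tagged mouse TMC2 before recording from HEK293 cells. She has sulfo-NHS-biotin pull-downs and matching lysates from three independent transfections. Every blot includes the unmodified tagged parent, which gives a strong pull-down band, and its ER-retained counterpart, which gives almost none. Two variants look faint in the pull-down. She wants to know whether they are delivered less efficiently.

The usual approach takes biotinylated protein as a measure of surface protein, and its weakness is that the signal also depends on how readily the protein labels. Whether that matters follows from how a band forms.

Suppose the cells contain an amount T of the protein, a fraction f is at the surface, and each surface molecule is labeled and recovered with probability e. The pull-down contains P = T × f × e, so P/T = f × e. Dividing a variant's ratio by its parent's gives relative delivery, provided e is appreciable and shared.

That condition can fail when extracellular lysines are buried, pressed against the membrane or salt-bridged, which is the proposed reason that surface mouse TMC1 labels poorly. Here, however, the exact parent labels strongly above its retained counterpart. The substitutions are cytoplasmic and leave its outer lysines in place. It is reasonable to cancel e and proceed with biotinylation.

1. Confirm that a cytosolic protein is absent from the pull-downs, since leaky cells allow internal protein to be labeled.
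2. Check that an endogenous surface protein is recovered consistently across samples.
3. Measure pull-down and lysate bands within the detector's linear range, and subtract local background.
4. Divide each intensity by the fraction of the sample loaded, giving P and T.
5. Calculate R = (P/T for the variant) ÷ (P/T for the parent) within each transfection. Do the same for the retained control to establish the floor.
6. Average R across transfections, treating differences within replicate variation as ties.

If the faint variants have R reproducibly below one, they are delivered less efficiently. If R is near one and T is low, reduced expression explains their bands. She can choose constructs from these blots, remembering that surface abundance alone does not determine current.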